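An enzymologist naturally assumes that a reaction's initial rate shows how much enzyme has refolded. Yet some enzymes work only after their subunits assemble, and a folding helper, or chaperone, delays assembly by repeatedly binding them. Activity can take ten minutes or more to emerge, so the opening slope misses much of the recoverable enzyme.

Whenever prompt cases set the observation period, a late starter is liable to be recorded as a failure.

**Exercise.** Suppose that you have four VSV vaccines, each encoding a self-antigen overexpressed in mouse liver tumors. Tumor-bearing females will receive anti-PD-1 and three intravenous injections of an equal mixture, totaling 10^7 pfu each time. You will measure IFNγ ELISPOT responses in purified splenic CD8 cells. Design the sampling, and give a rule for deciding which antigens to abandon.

**Solution.** The tempting harvest, at the antiviral peak around days 7–10, is the equivalent of the initial rate, since it lets a fast response set the deadline for a slower one. Self-reactive T cells correspond to the subunits that have yet to assemble, although the reason for their delay is unproven. With each vector at a quarter of the total dose, an early screen risks discarding a useful antigen.

CD8 responses to a VSV-encoded self-antigen can grow between days 10 and 30, just when antiviral kinetics would predict contraction. At a pooled dose, they can go from undetectable to positive.

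A cuvette can simply be watched for longer, but a spleen is taken once, so assign separate cohorts in advance. Make the deciding harvest about 30 days after the last dose, and use day 10 only for kinetics. At both times, include anti-PD-1 alone and an irrelevant-antigen vector matched for total dose and antibody treatment. Keep antigens that exceed the vector controls harvested with them. Before abandoning any other, retest it alone at 10^7 pfu, again reading it late.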